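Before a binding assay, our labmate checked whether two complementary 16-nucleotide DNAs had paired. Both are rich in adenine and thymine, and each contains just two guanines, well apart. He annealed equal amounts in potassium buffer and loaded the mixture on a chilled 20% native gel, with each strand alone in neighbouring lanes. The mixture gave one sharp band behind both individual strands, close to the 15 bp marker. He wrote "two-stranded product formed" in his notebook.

His conclusion is sound. Slow migration misleads about strand count when DNA with repeated guanine runs folds into a two-tetrad quadruplex, because the path of the loops can hold a single strand back as much as association does. Such a fold needs eight guanines in one strand. Each of his strands has two, so that explanation is unavailable.

The usual evidence therefore applies. The new band appears only when both partners are present, the bands of the separate strands disappear, and the product migrates about where a 16 bp duplex should. Together these observations justify calling it the duplex, and there is no reason to book NMR time or run solvent exchange experiments.

He should inspect an unsaturated image for leftover single strand, remembering that many stains show it less brightly than duplex. If one partner is in excess, he can adjust the ratio and anneal again. He should then record the buffer and concentrations and proceed with the assay, keeping it well below the duplex's melting temperature.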